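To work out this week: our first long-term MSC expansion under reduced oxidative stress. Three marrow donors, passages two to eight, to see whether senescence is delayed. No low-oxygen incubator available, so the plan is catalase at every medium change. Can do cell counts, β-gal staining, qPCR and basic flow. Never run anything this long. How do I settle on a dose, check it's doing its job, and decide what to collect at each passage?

I'll start with a one-week pilot at 0, 30, 100, 300 and 1,000 U/ml, and take the lowest dose that clears peroxide without slowing growth, since MSCs need some peroxide to proliferate. I need one lot of low-endotoxin, thymol-free catalase, added fresh at each feed, and one serum lot.

To check that activity lasts between feeds, I'll spike fresh and three-day-old medium with 20 µM peroxide and follow its disappearance with a kit, against medium without catalase. Pyruvate also scavenges peroxide, so it must stay constant. The cells need their own check, because prolonged catalase could lower their defences. That means CellROX or MitoSOX on washed, live cells in the pilot and at passages two, five and eight. If those don't fall, I can only claim extracellular peroxide removal, and could pilot 1 mM N-acetylcysteine instead.

Each donor gets untreated, catalase and heat-inactivated catalase flasks in duplicate, seeded at 3,000 cells/cm² and split at 70 to 80% confluence. At every passage, I'll record viability, days and cumulative doublings, and freeze RNA lysate, supernatant and a backup vial.

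At passages two, five and eight, I'll add β-gal on subconfluent cells, scored blind, and qPCR for p16, p21, LMNB1, IL6 and NQO1, with MSC surface markers at both ends. I should compare within donors at matched doublings and allow two to three months.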